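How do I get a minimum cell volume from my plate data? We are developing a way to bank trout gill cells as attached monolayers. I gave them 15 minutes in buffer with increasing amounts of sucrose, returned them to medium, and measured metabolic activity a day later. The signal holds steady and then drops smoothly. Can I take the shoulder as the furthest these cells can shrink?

Not yet, because the shoulder may move with the solute. In attached endothelium, sucrose can do more harm than NaCl at equal nominal osmolality, so sugar does not necessarily isolate volume effects. Findings vary between labs, and gill cells need their own check.

Run sucrose and NaCl side by side in one base buffer, matching osmolalities by osmometer and keeping timing and washes identical. Normalize to washed isotonic controls. Pick an osmolality below the earlier shoulder, then divide isotonic osmolality by it to get the minimum fraction of osmotically active volume.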